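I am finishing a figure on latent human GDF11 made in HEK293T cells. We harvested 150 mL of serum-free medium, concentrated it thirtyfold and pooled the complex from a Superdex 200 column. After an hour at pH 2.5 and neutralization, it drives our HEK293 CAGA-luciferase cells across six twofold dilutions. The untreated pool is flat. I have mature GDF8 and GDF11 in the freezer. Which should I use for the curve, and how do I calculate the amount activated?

Your only purification is size exclusion, so you acidified host proteins along with GDF11. HEK293T medium can signal after that treatment even without your construct, and neither the flat control nor the dilutions exclude this. The evidence is sparse and the cause unidentified, so measure it directly.

Use the GDF11 standard, which can be roughly six times as potent as GDF8 here. Then repeat your non-saturating dilutions with and without the selective antagonist GASP1 at 100 nM, checking that it extinguishes comparable standard. Read both responses off the curve and plot (unblocked concentration − blocked concentration) × dilution factor as GASP1-sensitive GDF11 equivalents.

Carry 150 mL of empty-vector medium through the same concentration, fractions and acid step, and include acid-treated buffer. The mock should approximate what GASP1 leaves behind. Spike it with standard to check recovery, and make sure your dilutions agree. Should background predominate, purify further.

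Add a panel with untreated complex on cells transfected a day earlier with TLL2, plus mock, GASP1 and no-TLL2 conditions. This protease avoids acid altogether, although its efficiency may differ.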